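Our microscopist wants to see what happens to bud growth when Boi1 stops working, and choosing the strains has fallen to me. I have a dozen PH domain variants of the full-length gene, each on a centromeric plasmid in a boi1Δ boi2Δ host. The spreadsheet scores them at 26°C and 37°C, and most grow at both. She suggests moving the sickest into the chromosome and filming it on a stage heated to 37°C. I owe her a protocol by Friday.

I should retest all twelve at 35°C and keep them on their plasmids before choosing anything to film. Growth at 37°C does not show that a variant works at lower temperatures. Some full-length boi1 alleles fail at 35°C and recover two degrees higher, conceivably because heat raises PI(4,5)P2 enough to compensate for poor PH domain binding. At 37°C we might film rescued cells and wrongly conclude that buds hardly need Boi1.

I will spot dilutions with the parent at 26°C, 33°C, 35°C and 37°C, using measured shelves, and read them after two days. I want healthy growth at 26°C, clear failure at a warmer setting, and rescue by wild-type BOI1. The evidence for recovery comes from one background, so our own plates must settle the choice. We will then hold the sample at that temperature, checking it with a probe and confirming that growth stops there.

Integration is a gamble, because it has failed to yield these alleles. Any integrated or tagged version will need its own complete temperature profile before imaging.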